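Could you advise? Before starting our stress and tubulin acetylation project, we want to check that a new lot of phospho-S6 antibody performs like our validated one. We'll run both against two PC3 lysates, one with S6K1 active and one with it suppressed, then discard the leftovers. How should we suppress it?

Suppressing one function can take others with it, which misleads you if you then assign a downstream effect to the first. A YAP mutation meant to break TEAD binding, for instance, also weakens SRF association and exaggerates TEAD's importance. Likewise, PF-4708671 blocks S6K1 but, unlike stress, raises its Thr389 phosphorylation, which may explain why it lowers acetylation.

That may well happen in your dish. But you're comparing two antibodies on identical lysates, so it can't change which performs better. Use 10 µM PF-4708671 for about three hours, with matched vehicle. Load duplicate blots, normalise to total S6, and see whether both lots report the same drop.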